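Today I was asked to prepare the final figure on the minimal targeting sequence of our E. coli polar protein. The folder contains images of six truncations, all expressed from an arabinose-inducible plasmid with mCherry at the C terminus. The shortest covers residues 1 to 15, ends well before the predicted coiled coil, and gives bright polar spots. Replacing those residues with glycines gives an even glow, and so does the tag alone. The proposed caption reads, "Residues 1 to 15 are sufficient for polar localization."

First I must put those residues on a strictly monomeric fluorescent protein and compare it with dimerizing mutants of the same protein. The caption depends on that comparison. In bacteria, mCherry seems to stick weakly to itself, which could replace the pairing lost with the coiled coil and make the difference between bright spots and almost none. The glycine and tag controls establish only that the sequence is necessary.

For the monomer I will use superfolder GFP with V206K or V206R, and I will sequence the plasmid to be sure it no longer has the original valine. For the dimerizing pair I will make V206A and, separately, N149Y. Two different substitutions giving the same answer would argue against an effect peculiar to either. All three tags go on the C terminus with the same linker.

I also need each free tag, plus the full-length protein carrying the monomeric one. That last strain tells me whether normal targeting works without help.

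Because weak association grows with concentration, I will adjust the arabinose until a blot shows intact fusions at comparable levels. For each strain I will examine about 100 cells from each of three cultures and calculate the fraction of fluorescent cells that have foci.

The caption can stay if the monomeric fusion forms spots, although the peptide might still self-associate. It becomes "sufficient when dimerized" if only the dimerizing fusions do and the free tags stay diffuse. In that case I will add a leucine zipper to the monomeric fusion and look for the spots to return. If nothing but the mCherry fusion works, I can report only unexplained tag dependence.

I should keep the wording modest. Evidence for this mCherry effect is thin, rests on inferred dimerization, and does not say how common it is. Rescue would not reveal the native protein's oligomeric state, and any claim about activity needs a separate test.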